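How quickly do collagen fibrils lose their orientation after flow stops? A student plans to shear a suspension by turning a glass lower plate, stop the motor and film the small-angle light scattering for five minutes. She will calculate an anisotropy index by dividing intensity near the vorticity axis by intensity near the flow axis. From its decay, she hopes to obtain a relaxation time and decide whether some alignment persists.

A shear cell can produce vorticity streaks without any sample, and their presence can depend on the angle of the lower plate.

**1. How could this affect her conclusions?**

If the plate stops where a streak shows, the index can stay high after the fibrils have relaxed. She could mistake that plateau for lasting alignment, or obtain too long a relaxation time by forcing the fit to decay to one.

**2. What should she record first, and will it reveal the cause?**

She needs empty-cell images around a whole turn, with unchanged beam position, polarizers, exposure and gain. Streaks there implicate the apparatus, though contamination, scratches and stress birefringence all remain candidates, with no clear front-runner.

**3. What should she do if she finds them?**

She should try cleaning or stopping at a clear angle, then repeat the blanks and one decay. A fixed mask could exclude stubborn streaks, but would also remove the fibril signal in her numerator. She should therefore fit this index only for runs that stop where the blanks are clear.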